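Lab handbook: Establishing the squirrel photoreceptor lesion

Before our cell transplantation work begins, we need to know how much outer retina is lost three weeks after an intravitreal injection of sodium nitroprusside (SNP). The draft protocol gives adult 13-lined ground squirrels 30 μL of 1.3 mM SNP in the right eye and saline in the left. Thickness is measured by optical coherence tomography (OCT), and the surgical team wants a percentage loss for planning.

Dividing right-eye thickness by left-eye thickness could make a substantial lesion look mild or absent. At this dose, SNP can also damage the saline-injected eye. With equal baselines and fractional losses t and c in the right and left eyes, apparent thinning is 1 − (1 − t)/(1 − c). Losses of 50% and 30% would therefore read as about 29%.

1. Randomize some squirrels to saline in both eyes, balancing age and season. This is the most important change, because it supplies injected eyes from animals that never received SNP. Allow for some treated animals failing to respond.
2. Scan both eyes before injection, so that each has a reference the drug cannot have altered.
3. Rescan on days 1, 3, 7, 14, and 21. Assess thinning from day 14 onward, since early distortion takes one to two weeks to subside.
4. Collect volumes and measure several registered locations. Record outer band integrity and lesion extent too, because a single slice can miss patchy damage.
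5. Calculate each eye's loss as 1 − follow-up thickness/baseline thickness. Average the two eyes of each control, since the animal is the independent unit.
6. Subtract mean control loss from mean loss in SNP eyes, and give the surgeons this figure. Never subtract the treated animals' left-eye loss, which may itself be drug damage.
7. Compare those left eyes with the controls as a separate outcome. Grade scans masked and count affected eyes, because a mean can conceal lesions.

The evidence for injury to the opposite eye is limited and lacks histology, so step 7 is our own check. The mechanism and average bias are unknown, which rules out a fixed correction. Leaving the left eye uninjected has not been shown to protect it.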